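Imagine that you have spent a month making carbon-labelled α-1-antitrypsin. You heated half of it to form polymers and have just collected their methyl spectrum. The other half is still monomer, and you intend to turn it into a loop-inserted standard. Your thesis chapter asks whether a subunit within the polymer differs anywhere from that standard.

Methyl shifts arise from each group's local surroundings, so your standard's spectrum records how much loop has entered sheet A. Choose Glu-C for its good yield, and the strand comes up four residues short. Peaks near the sheet's base move by up to about 0.3 ppm, and you will mistake that for an effect of polymerisation. Instead, cut at P1–P1′ with chymotrypsin, using roughly two moles per three of antitrypsin, overnight at 37 °C. Quench, then isolate the free cleaved monomer. You will forfeit much of your protein as covalent complex, but what remains has the entire strand.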